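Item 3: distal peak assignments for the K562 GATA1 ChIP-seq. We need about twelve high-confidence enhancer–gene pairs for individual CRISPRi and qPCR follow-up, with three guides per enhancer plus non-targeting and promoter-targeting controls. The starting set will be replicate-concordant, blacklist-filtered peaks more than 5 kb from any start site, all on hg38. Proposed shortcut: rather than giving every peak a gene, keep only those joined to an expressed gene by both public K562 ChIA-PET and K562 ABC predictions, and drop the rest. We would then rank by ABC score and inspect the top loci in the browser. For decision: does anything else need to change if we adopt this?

Only about twelve pairs are needed, so discarding many true connections costs little. The intersection will favor strong, well-connected enhancers of well-expressed genes. That would distort a genome-wide account of GATA1 targets, but it suits a shortlist for individual testing.

Imagine that most candidates lower their assigned gene under CRISPRi. What else could produce that? Repression spreading directly onto a promoter is the obvious alternative, and the 5 kb exclusion from any start site makes it much less likely. An off-target effect is unlikely to recur across three independent guides, while the non-targeting controls account for delivery and effector expression. An element inside its target gene carries some risk of local interference with transcription, but that is unrelated to the shortcut, and its position will be plain during browser inspection.

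Could agreement between the two sources be misleading? ChIA-PET and ABC both favor active chromatin in contact with promoters, so they are not fully independent evidence. This would matter if their agreement were the final proof, but here it only nominates pairs for perturbation. Spurious peaks are already limited by replicate concordance and blacklist filtering. A successful knockdown will support the enhancer–gene link without establishing dependence on GATA1, and the link is the stated goal.

Now imagine that expression does not move. A cell-type mismatch is an unlikely cause because both resources come from K562, and silent genes have been excluded. The promoter-targeting controls would expose inactive CRISPRi or an unresponsive qPCR assay. Redundant enhancers could still give small effects, but ranking by ABC score favors elements predicted to supply a large share of their gene's input.

Might the filter leave too few candidates? GATA1 typically occupies thousands of distal sites in K562, so even a modest overlap should comfortably exceed twelve, and the count will be evident as soon as the hg38 intersection is run. Assigning genes to the discarded peaks would add nothing to these experiments.

The decision for Item 3 is to adopt the shortcut and leave the rest of the plan unchanged.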